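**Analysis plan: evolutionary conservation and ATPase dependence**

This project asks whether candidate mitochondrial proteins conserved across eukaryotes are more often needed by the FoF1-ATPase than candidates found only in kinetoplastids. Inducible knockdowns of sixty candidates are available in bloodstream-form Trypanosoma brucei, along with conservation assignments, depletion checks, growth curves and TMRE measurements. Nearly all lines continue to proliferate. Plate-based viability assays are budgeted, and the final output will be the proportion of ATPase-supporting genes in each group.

**Basis for classification.** The comparison is only as good as the label given to each gene. Growth and TMRE would mislabel partial defects as normal, because the enzyme is present in large excess. Oligomycin would also miss many, as its EC50 changes only about twofold with substantial depletion. The primary probe will be carboxyatractyloside, an inhibitor of the carrier that exchanges ADP for the enzyme's ATP, for which changes can exceed tenfold.

**Qualification.** Since published support is slight, both compounds will first be assessed in parental cells and a viable OSCP knockdown, with and without induction. The choice will rest on effect size relative to replicate noise. This stage will also fix the highest dose and establish whether millimolar carboxyatractyloside is soluble and affordable.

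**Measurement.** Induction will last four days unless immunoblots and growth indicate otherwise. Paired induced and uninduced cultures will occupy the same plate, with their own untreated wells and ten concentrations spaced threefold. Resazurin will report viability. Lines that stop growing will instead undergo early, direct examination.

**Scoring.** Each replicate will yield log[EC50(uninduced)/EC50(induced)], recorded as a lower bound when the uninduced culture is never half inhibited. The cutoff will be fixed from parental variation before conservation labels are revealed.

**Confirmation.** A gene will count as ATPase-supporting only if blue native immunoblots show reduced monomers and dimers and safranin O shows weakened ATP-driven polarization in permeabilized cells. Carrier immunoblots will help identify defects confined to substrate supply, which will be listed separately.

**Comparison.** Confirmed proportions will be reported with confidence intervals and compared by Fisher's exact test, excluding lines with failed depletion. Shift magnitude will not be used as a measure of complex loss. Assembly factors may be detected less readily than structural subunits, so a sample of negatives from each group will also be examined on native gels. Conclusions will apply only to cultured bloodstream cells that retain mitochondrial DNA.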